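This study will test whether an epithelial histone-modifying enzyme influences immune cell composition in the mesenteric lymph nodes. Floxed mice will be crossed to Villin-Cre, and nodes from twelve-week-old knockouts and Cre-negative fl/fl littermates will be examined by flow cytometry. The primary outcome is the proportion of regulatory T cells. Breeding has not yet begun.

An immediate comparison by genotype could declare the enzyme irrelevant when unrecombined crypts were still sending normal signals to immune cells. The analysis therefore depends on the following steps.

1. **We will specify the driver.** Our candidate is JAX 021504, which removes Lsd1 fully. Constitutive Tg(Vil1-cre)20Syr can leave up to about two-fifths of the epithelium LSD1-positive in outwardly well mice.
2. **We will validate it before breeding the cohort.** Swiss rolls of duodenum, jejunum, ileum and colon from several knockouts will be stained for our enzyme, with stroma as the positive control. A deletion PCR band cannot show completeness.
3. **We will quantify escape.** For each mouse and segment, escape equals positive crypts divided by crypts scored. No safe threshold is known, so we require values near zero and will replace the driver if patches recur.
4. **We will repeat the count at harvest.** Unchanged T cell proportions in mosaic animals will support conclusions about partial loss only.

Compensation is inferred, and laboratories disagree in their findings, so anyone adopting this plan should verify their own allele and driver combination.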